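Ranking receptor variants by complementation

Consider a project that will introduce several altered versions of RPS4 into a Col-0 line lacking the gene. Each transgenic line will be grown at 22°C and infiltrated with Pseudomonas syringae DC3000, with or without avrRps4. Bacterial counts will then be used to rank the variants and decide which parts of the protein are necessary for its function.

Rescue can be measured only where the untransformed knockout has lost protection. At 22°C it is as resistant as wild type, so even a dead variant would appear functional. At 24°C it is fully susceptible, while wild type remains protected.

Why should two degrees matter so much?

A backup protects the knockout at 22°C and fails at 24°C. SNC1 accounts for part of it, and the remainder is unexplained. SNC1 activity may decline with warming, but the cause of the failure is not established.

Because laboratories obtain different results, and other knockout alleles may behave differently, check the recipient line first. Grow and infect it beside wild type at both temperatures, with matched light and humidity, and repeat with chambers interchanged. Define protection as log count without the effector minus log count with it.

If the gap between the two controls opens at 24°C, test the variants there. Rank them by protection gained over the knockout, and report the controls at both temperatures.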